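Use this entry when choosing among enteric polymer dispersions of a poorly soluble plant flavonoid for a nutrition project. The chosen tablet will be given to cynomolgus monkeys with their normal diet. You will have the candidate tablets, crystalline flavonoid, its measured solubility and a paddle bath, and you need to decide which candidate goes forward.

Ranking candidates only at pH 5.8 is usual, but it misses much of the fed monkey's reported intestinal range of 5–6.

1. Run candidates and crystals in FeSSIF V2 at pH 5.0, 5.5, 5.8 and 6.0, because enteric dispersions can lose their advantage toward the acidic end.
2. Load twice crystalline solubility so that supersaturation shows.
3. Use 37 °C and 75 rpm, as fast paddles can conceal slow release.
4. Compare rates and plateaus. The screen is unvalidated for predicting exposure, so follow any drop confined to a dispersion with fed and fasted dosing of matched dosage forms.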